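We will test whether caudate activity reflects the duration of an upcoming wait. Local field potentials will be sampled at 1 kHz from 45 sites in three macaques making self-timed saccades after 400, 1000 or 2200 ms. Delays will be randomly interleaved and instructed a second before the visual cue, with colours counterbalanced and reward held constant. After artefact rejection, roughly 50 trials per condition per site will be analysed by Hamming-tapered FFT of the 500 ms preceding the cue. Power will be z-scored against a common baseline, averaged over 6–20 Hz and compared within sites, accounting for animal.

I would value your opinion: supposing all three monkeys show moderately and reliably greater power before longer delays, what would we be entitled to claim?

Let's imagine our conclusion proved wrong and work backwards. Could the spectrum have fooled us? A single Hamming taper gives noisy estimates, but we average about 50 trials over a broad band and treat every condition identically. A 500 ms window spreads power by roughly 4 Hz either way, so leakage into 6–20 Hz would mostly require a large, condition-dependent slow signal near the lower edge. That is unlikely to explain the whole band, and we can see it in the spectra.

Could we be measuring the instruction or the movement? Our window starts half a second after the instruction, colours are counterbalanced, and the timed saccade comes after the cue. Interleaving also removes slow drift, so these explanations have little room.

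What our controls cannot separate is duration from its consequences. The same reward is worth less after a longer wait, and immediate readiness may be lower. These are plausible contributors in the caudate, but they would still be responses to the expected wait.

So we could claim that, in these three monkeys, pre-cue 6–20 Hz power recorded in the caudate reflects the instructed upcoming delay and is greater before longer waits. We could call this a preparatory correlate, without claiming that it is a clock or that it causes the saccade's timing.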